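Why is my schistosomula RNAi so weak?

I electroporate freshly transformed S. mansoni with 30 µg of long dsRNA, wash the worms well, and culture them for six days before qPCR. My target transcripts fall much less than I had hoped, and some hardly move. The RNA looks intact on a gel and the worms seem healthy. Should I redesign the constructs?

Most knockdown in worms this young comes from dsRNA left in the medium, probably because they swallow it. Pulsing and washing yields around 0–15% for gut genes and 50% for tegument genes, while soaking alone generally exceeds 75% for both.

Keep your constructs and drop the pulse and wash. Leave about 400 worms for six days in 1 ml of Basch Medium 169 containing 5% serum and 30 µg dsRNA. Experience differs between labs, so run your old procedure alongside, with an irrelevant-dsRNA control for each.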